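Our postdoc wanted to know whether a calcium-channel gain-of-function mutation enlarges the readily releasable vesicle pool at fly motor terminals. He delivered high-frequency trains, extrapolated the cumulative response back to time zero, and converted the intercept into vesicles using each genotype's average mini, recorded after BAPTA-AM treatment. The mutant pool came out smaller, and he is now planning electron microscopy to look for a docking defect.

The smaller pool could come entirely from the divisor. Like tetrodotoxin or calcium removal, BAPTA-AM can eliminate giant events yet leave minis inflated, probably through multivesicular release. Before any microscopy, he should lower calcium, genotype by genotype and without blockers, until about 80% of single suprathreshold shocks fail. The first nonzero peak among roughly 100 evoked successes gives the quantal size for converting that genotype's intercept. Because the evidence for multivesicular minis is indirect, he should verify that the peak survives a further calcium reduction unchanged and see whether the minis exceed it.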